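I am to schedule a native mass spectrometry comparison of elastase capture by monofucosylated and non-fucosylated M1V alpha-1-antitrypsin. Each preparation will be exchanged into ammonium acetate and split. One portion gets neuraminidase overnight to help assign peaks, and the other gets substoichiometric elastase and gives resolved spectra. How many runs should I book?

There is a trimming step here, and stripped-down systems can lose interactions that need the missing parts. Some membrane proteins, for instance, catch a partner on a neighbouring cell only if their own cell also carries that partner. Likewise, desialylated M1V keeps its core fucose but loses the binding advantage, probably because fucose works through the sialylated tips.

For that to affect me, though, the trimmed molecules would have to be the ones meeting elastase. Mine only help to label peaks. Every binding ratio comes from protein with its sialic acids in place, so the digestion cannot flatten the comparison.

I'll book three independent experiments, each with its assignment spectrum and its binding spectrum. I'll pair peaks 146 Da apart, divide complex by free inhibitor intensity for each, and report the fucosylated ratio over the non-fucosylated one, with its uncertainty.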